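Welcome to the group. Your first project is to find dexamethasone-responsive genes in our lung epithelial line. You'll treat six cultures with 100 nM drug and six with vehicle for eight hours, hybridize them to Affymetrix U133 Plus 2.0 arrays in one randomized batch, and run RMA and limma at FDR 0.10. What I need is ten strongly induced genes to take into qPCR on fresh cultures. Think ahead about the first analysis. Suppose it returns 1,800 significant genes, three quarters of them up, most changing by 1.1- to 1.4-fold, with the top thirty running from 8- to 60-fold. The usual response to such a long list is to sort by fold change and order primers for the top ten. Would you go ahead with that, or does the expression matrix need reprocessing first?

Three quarters of the changes going up makes me wonder about normalization. RMA forces every array onto the same intensity distribution, so widespread induction could be compressed, and unchanged genes nudged downward. But about 1,350 induced genes, mostly moving slightly, are a small share of an array with roughly 54,000 probe sets. Any resulting distortion might matter at 1.1-fold. A transcript rising 8- to 60-fold climbs past a large part of the distribution and will keep that position after normalization.

Is the list suspiciously long? Cells given 100 nM dexamethasone have their glucocorticoid receptors largely occupied, and eight hours allows direct targets to accumulate and secondary responses to begin. I'd expect a few dramatic inductions above a long tail of small changes, and six replicates per group let limma detect that tail. A single randomized batch gives me no reason to suspect that processing tracks treatment. An FDR of 0.10 tolerates false calls, but they should lie mainly among the marginal results.

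Sorting by fold change can favor genes with tiny, noisy baselines. However, a barely expressed transcript still gives background signal on its probes, so RMA tends to understate its induction. Could one aberrant culture supply the effect? On a log scale, it would need an absurdly large change to lift a six-culture mean eightfold, and the variance would count against it in limma. Picking winners inflates their estimates somewhat, but even the thirtieth gene has ample room to shrink and remain strongly induced. Some may be indirect targets, which is fine for the stated purpose, and qPCR on fresh cultures already provides the independent test.

I'm highly confident that reprocessing would gain nothing for this goal. I'd sort by fold change and order primers for the top ten distinct induced genes.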